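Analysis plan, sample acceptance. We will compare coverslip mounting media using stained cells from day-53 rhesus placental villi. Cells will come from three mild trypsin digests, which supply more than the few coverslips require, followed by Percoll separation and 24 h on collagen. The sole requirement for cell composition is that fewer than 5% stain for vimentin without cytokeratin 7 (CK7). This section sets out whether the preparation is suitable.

Vimentin-only cells make up about 1% of such cultures, whether they come from digestion rounds 1–3 or 4–8. The choice of pool matters when a study needs CK7-positive, vimentin-negative trophoblasts, which exceed 90% in the late pool but are only around 40% in the early one, where cells with both markers abound.

Our criterion places no limit on double-positive cells, and three rounds provide enough material. We will therefore stop after round 3, co-stain for CK7, vimentin and nuclei, and accept preparations in which vimentin-only cells divided by total nuclei falls below 5%.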